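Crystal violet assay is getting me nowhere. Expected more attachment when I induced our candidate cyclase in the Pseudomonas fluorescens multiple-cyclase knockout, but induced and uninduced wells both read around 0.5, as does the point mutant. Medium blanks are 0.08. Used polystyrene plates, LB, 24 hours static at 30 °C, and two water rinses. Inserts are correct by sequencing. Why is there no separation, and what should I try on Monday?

Most likely the conditions are hiding the difference. After 24 hours in LB, early attachment differences may be gone, and settled cells can give a signal unrelated to c-di-GMP. A reading of 0.5 is high for a strain that should barely attach. Otherwise, the protein may be poorly expressed, or inactive without its signal.

On Monday, compare LB with K10T-1, the usual medium for P. fluorescens attachment, starting overnights on Sunday. Include the parent, the knockout with empty vector and, if available, a known active cyclase in your vector. Dilute about 1:50 into 100 µL, with zero, low and high inducer, and stain separate plates at 6 and 24 hours. Read OD600 first, stain with 0.1% crystal violet for 15 minutes, rinse three times and dissolve in 30% acetic acid. Look before dissolving: you want a ring at the air-liquid interface, whereas a stained bottom suggests settling.

If the parent and knockout don't separate, the assay still needs work, so try PVC plates. If they do but the known cyclase fails, check induction. If only your candidate fails, check its ribosome binding site and blot for a tagged version. If the protein is there, measure c-di-GMP by LC-MS, since an active cyclase doesn't necessarily promote attachment.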